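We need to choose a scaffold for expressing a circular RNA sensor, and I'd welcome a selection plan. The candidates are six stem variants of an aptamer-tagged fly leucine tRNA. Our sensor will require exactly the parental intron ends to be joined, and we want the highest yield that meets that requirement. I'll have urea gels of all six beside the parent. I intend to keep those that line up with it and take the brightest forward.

Make junction sequence the entry requirement, then rank by brightness. Your filter could discard the best scaffold, because lengthening the anticodon-intron helix in a tagged leucine reporter slows the circle while preserving the junction. Why it does so is unknown.

Predict each candidate's circle with parental cuts, counting any bases added inside the intron. Reverse transcribe RNA from the parent and candidates, amplify over the join with outward-facing primers, and look for a ladder spaced by the circle's length as support for circularity. Sequence the products and compare each with its own precursor. Reject candidates that gain exon bases or lose intron bases.

Don't reject one merely for giving a doublet, since the parental leucine reporter does that too. Before describing your finalist's two bands as sharing a junction, however, test each, because a pooled read may miss one. Sequencing separate gel slices is worth trying first, although carry-over or nicked circles can also produce matching reads.

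Take forward the brightest candidate with the parental junction, even if it runs high.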